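Dear colleague,

Marble burying is meant to reveal drugs that calm mice, since treated animals cover fewer marbles. Ordinary mice bury plenty, but nursing mothers with their pups bury almost none. Anyone who borrows the ordinary baseline plans to measure a fall from a level that these animals never reach.

A baseline belongs to the class that supplied it, and flatters any class that has less. Now consider your proposal.

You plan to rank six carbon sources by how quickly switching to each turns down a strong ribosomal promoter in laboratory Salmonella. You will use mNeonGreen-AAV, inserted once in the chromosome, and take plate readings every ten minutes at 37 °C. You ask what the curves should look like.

Your hope of a measurable fall also rests on a borrowed starting level. The plasmid reporters behind AAV's reputation are the ordinary mice, and your strain is the nursing mother. You may get six flat lines at background and conclude that diet makes no difference.

The resemblance is only in the logic. Here, proteases probably consume the smaller protein supply before it can fluoresce, so AAV can darken a single-copy reporter even with a strong promoter.

Start with ASV, although it is nominally slow. mNeonGreen is unusually sensitive to tagging, and with ASV should keep over half its brightness while halving in about an hour once translation stops. Other labs' experience is mixed, so first compare your strain with nonfluorescent cells and an untagged reporter at the same locus, then confirm that it follows a known shutoff.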